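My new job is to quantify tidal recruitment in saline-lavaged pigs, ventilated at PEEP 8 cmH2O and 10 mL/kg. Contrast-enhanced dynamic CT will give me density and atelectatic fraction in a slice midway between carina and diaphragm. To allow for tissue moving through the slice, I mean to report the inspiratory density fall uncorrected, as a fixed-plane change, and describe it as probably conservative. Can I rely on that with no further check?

Yes, I can report the uncorrected fall as a fixed-plane change, because that is exactly what I measure. The description "probably conservative" needs more.

Taking healthy and lavaged pigs together, density at this level does increase cranially at settings like mine, so inspiration probably brings in denser lung and obscures some of the fall. But not every lab finds the same thing, and I need the answer for my lavaged animals alone.

I'll scan a few during ventilation with three simultaneous, adjoining 5 mm slices centred on mine. Using our routine contrast and outlines, I'll compare mean density at each breath phase and watch which way a vessel junction travels.

Atelectatic fraction is only weakly related to position, so I can't transfer the density argument to recruitment. That fraction also changes less in the slice than between whole-lung breath holds, and my check won't address that.

I'll report recruitment for this plane only, and keep "probably conservative" for the density fall if I find both a cranial rise and caudal travel.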